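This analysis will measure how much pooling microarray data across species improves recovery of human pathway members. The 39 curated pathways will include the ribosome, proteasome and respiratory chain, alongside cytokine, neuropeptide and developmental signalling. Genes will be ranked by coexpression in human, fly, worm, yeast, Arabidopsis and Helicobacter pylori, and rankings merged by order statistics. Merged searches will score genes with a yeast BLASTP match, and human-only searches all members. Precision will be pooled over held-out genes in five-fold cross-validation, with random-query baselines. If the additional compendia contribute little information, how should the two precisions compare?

I first need to check whether the two precisions describe the same genes. Requiring a yeast BLASTP match retains most ribosomal and proteasomal subunits and much of the respiratory chain, but removes nearly all cytokines and neuropeptides, their receptors for the most part, and many developmental regulators. The human-only search must still recover all of these.

That matters if the retained genes are easier to find, and I expect them to be much easier. Subunits of these large complexes are abundant and coordinately transcribed, giving some of the strongest coexpression in human arrays alone. Signalling genes are often weakly expressed, regulated after transcription, or expressed in different cells from their partners. Because precision is pooled over genes, the large complexes will dominate the filtered score. The shift could easily rival or exceed any real benefit of merging.

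Could the safeguards remove it? Cross-validation holds out genes from the same filtered set, so it preserves the bias. Random queries correct for chance recovery, but lack the coherence of real pathways, so they cannot correct for one test set being more tightly coexpressed.

I therefore expect the merged search to show higher precision, probably substantially, even if the other compendia add little. Merging in noisy rankings could erode that lead, but the gap would not measure the value of pooling. I would rerun the human-only search with identical yeast-matched queries, held-out genes, candidate lists and folds, and compare pathway by pathway at equal recall. On that footing, uninformative compendia should leave merged precision similar or somewhat lower.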